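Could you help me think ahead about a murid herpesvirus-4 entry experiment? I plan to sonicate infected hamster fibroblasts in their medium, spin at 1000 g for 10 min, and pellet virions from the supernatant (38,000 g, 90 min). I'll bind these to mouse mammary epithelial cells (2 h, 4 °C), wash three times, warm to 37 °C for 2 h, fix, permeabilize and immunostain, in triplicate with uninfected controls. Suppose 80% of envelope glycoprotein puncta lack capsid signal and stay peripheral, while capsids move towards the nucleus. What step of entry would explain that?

The tempting explanation is fusion, with the envelope left behind as the capsid travels inward. However, this virus normally enters epithelial cells by endocytosis and fuses in late endosomes. Its spent envelopes should therefore mostly end up inside the cell, often near the nucleus, which fits your peripheral puncta poorly.

Consider what else your preparation does. Sonication releases virus, but it also breaks glycoprotein-rich ER, Golgi and plasma membranes into small vesicles. The 1000 g spin removes nuclei and large fragments while leaving those vesicles suspended, and 38,000 g for 90 minutes pellets many alongside the virions. They carry viral attachment proteins, so they can bind cells, survive three washes and stain as capsid-free puncta. To account for your result they would need to outnumber virions roughly four to one, which is entirely plausible in a whole-cell sonicate. Uninfected controls cannot reveal this, because they lack viral antigen.

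Staining could also contribute, since some capsid antibodies see their epitopes only after uncoating. Intact surface virions would then look capsid-free, although so many staying peripheral after two warm hours is less likely.

I wouldn't assign the 80% to any entry step. Most are probably infected-cell membrane fragments that never contained a capsid, while real virions enter normally. Fix cells straight after cold binding and stain the inoculum on glass, using an antibody shown to detect capsids within permeabilized virions. I expect the capsid-free majority to be there already. Then repeat with gradient-purified virus from unsonicated culture supernatant, counting only separation that appears on warming.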